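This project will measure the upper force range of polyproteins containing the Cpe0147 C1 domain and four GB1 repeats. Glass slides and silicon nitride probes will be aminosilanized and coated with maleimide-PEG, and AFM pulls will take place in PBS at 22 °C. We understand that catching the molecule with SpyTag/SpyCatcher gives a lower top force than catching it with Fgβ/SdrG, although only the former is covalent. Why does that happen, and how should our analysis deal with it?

**Interpretation.** The lower covalent maximum is known from bench experience, but its cause is unsettled, and we will assume no size for it. The two setups also differ in polyprotein and tip protein, either of which could contribute. Loading history is one candidate. Stretching can trigger ring hydrolysis, which strengthens maleimide-thiol adducts, so anchors pulled repeatedly through a reversible handle may gain strength that a once-pulled covalent tether lacks. Alternatively, a different link may break first, or single-use pickup may supply fewer tethers and thus a smaller maximum.

**Primary measurement.** All main force data will come from Fgβ/SdrG, which is expected to exceed 2 nN. A pilot at 1.6 μm/s will fix the force range.

**Trace handling.** Only single tethers with four marker steps of about 18 nm will be included. Because faster pulling raises detachment force, each event will be assigned a loading rate equal to the retraction speed times the slope of force against piezo displacement immediately before rupture. If C1 does not unfold, its stability will be reported only up to the forces attained.

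**Secondary measurement.** Simply comparing the two handles cannot isolate a cause. To examine the anchors, we will pull one covalent construct on a single surface batch, with anchors either untreated or hydrolyzed at both ends in mildly alkaline buffer after conjugation. Loading rates will be matched and event counts kept similar. We will compare medians and upper percentiles, since a maximum climbs as events accumulate.

Higher forces with intact protein would justify adopting the treatment for covalent work. Integrity matters because pH 9 can damage intramolecular ester bonds. Failing that, we will verify hydrolysis and search for another weak link.

**Decision.** Our reported upper force range will rest on the reversible handle, with unhydrolyzed anchors discussed as one possible reason for the covalent shortfall.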